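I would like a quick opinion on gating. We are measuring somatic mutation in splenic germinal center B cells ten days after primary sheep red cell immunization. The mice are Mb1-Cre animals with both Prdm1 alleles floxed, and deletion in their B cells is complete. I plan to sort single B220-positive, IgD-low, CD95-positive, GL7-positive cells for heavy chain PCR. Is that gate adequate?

Yes, use it as planned. A GL7 requirement misses mutated cells when they are raising Blimp-1 and becoming plasma cells, a transition during which GL7 appears to fall. Prdm1 encodes Blimp-1, and your B cells lack it, so they cannot form that Blimp-1-bright population. You have no such fraction to recover, and relaxing GL7 could bring in cells from outside the germinal center. Sort live singlets through your standard gate directly for PCR, and include some follicular B cells to measure background sequencing error.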